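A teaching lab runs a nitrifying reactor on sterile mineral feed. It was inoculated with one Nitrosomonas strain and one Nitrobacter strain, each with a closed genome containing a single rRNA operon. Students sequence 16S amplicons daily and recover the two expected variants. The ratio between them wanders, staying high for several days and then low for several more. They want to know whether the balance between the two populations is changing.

Begin with how reads arise. Let strain s have abundance N(s,t) on day t, and let its genome carry a(s) copies of variant A and b(s) copies of variant B. Sequencing depth multiplies both expected counts equally, so their ratio is

R(t) = k × Σ a(s)N(s,t) / Σ b(s)N(s,t),

where the sums run over strains and k represents extraction and amplification bias, assumed constant.

If one strain carries both variants, N cancels and R = ka/b, a constant. But if two organisms each carry one variant and grow in proportion, R is also constant. Flatness therefore cannot prove a shared cell.

If two organisms vary independently, R drifts. But if several strains each carry both variants in different proportions, their turnover also makes R drift. Drift therefore cannot exclude a shared cell.

Both ambiguities come from not knowing a and b. In a natural community, one would seek them by classifying the sequences and searching whole genomes, merging tightly covarying variants found in one genome and separating those that match different taxa.

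In this reactor, a and b are already known. Each strain has one operon, so neither can carry both variants. The coefficients are (1,0) and (0,1), and the expression reduces to

R(t) = k × N(1,t) / N(2,t).

The ordinary reading is therefore correct, and a genome search would add nothing. Proceed as usual:

1. Calculate y = ln(A/B) from each day's read counts.
2. Estimate its counting variance as 1/A + 1/B, provided neither count is small.
3. Subtract the mean of y, compare the residuals with that expected noise, and calculate the correlation between consecutive days.
4. Read sustained departures beyond noise as changes in population balance.

Because k cancels between days, exp(y₂ − y₁) estimates the fold change in that balance.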